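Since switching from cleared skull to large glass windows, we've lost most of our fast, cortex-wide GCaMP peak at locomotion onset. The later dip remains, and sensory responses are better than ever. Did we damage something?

Probably not. Better sensory responses argue strongly against widespread damage. My first suspicion is that part of the old peak wasn't calcium. Through cleared skull, running onset can produce a fast rise and slow dip even with calcium-insensitive GFP. The cause is uncertain, but overlying vessels may constrict, leaving less blood to absorb light. Movement and bone autofluorescence can also contribute. A window can remove most of the fast artifact, while the later dip, most likely absorption as cortical vessels dilate, survives, so don't read it as neural suppression.

Running does produce real, widespread activity, though, so the next possibility is that stronger hemodynamic darkening through glass now masks it, or that your correction subtracts it. The third is behavioral: mice that start more gently, or are already aroused and fidgeting, show smaller onset responses.

Start with data you may already have. For both preparations, plot the uncorrected blue and 405 nm or reflectance traces separately, aligned to running onset. An old peak that also appears in the reference channel, or over cement, points to artifact. So does one that rises everywhere in the same frame, whereas neural activity usually favors limb sensorimotor and retrosplenial areas. A flat 405 nm trace doesn't make the peak neural, because absorption and tissue penetration differ between wavelengths.

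The best test is to image GFP mice with each preparation, matching expression pattern, optics, behavior and processing. If they show the peak only through skull, trust the windows and revisit any conclusions resting on it. Claim calcium activity only where GCaMP clearly exceeds the control.

If they show no peak, refit the hemodynamic correction for each window animal, leave out global signal regression, and see whether it returns. Check that the same method flattens GFP traces both early and late. Compare only the cortex visible in both preparations, using bouts matched for acceleration and preceded by at least five seconds of stillness. Define onset identically, since even modest timing jitter flattens a fast peak while sparing a slow dip.

If it remains ambiguous, use two-photon imaging through a window to see whether neurons respond at onset. I'd only pursue damage if you see clouding, bleeding, flattened vessels or unresponsive patches, though windows less than two to three weeks old deserve more recovery time.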